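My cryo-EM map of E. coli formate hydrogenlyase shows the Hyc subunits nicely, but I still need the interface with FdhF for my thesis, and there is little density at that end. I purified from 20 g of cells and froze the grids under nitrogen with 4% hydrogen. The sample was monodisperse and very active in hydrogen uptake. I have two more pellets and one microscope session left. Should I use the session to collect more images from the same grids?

Spend it on a new sample made in air. FdhF is almost entirely lost during purification under hydrogen, even while hydrogenase activity stays high, so extra images are unlikely to help. Take one pellet through lysis, both columns and freezing aerobically. Before making grids, check that the 80 kDa band co-elutes with the Hyc subunits and that mass spectrometry identifies it as FdhF. Expect partial occupancy, and classify for occupied particles. Present the interface as that of the air-exposed complex, and keep your present map for the [NiFe] site, which air appears to damage.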